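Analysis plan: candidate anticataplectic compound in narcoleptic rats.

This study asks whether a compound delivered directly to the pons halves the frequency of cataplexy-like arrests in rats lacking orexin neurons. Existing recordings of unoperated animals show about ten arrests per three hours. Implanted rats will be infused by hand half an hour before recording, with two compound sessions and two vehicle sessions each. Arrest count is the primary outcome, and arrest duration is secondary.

Step 1. Establish that enough arrests remain under vehicle before committing the main cohort. Pilot rats will be recorded before surgery, after recovery without infusion, and after vehicle, which distinguishes the effects of implant and infusion. In narcoleptic mice, this procedure can eliminate around 95% of arrests, while intraperitoneal saline has little effect. The mouse evidence is slim and may not carry over to rats, but a conventional discount of one half could badly underpower the study.

Step 2. Until pilot values replace it, the planning rate will be 5% of baseline, or 0.5 per session, with sensitivity checks at 2% and 10%. Most vehicle sessions are expected to score zero.

Step 3. Sample size for 80% power at two-sided 5% significance is n = 7.85 × [1/m + 1/(Rm)] / (ln R)². Here R is the rate ratio, 0.5, and m is each rat's expected total over both vehicle sessions. At m = 1, about 49 rats are required, with about 123 and 25 in the sensitivity cases. Simply halving baseline would have suggested five. Negative binomial simulation from pilot counts will set the final number, which may be higher.

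Step 4. If the pilot confirms sparse counts, a small cohort could detect only large increases, and efficacy testing will be deferred. Remote infusion, habituation, extended recovery and palatable food will be explored as unvalidated remedies. Once the rate is adequate, all rats will receive both treatments in random order, at intervals of four or five days.

Step 5. Counts will be compared with vehicle within animals, with preoperative rates reported for context. Any increase remaining below those rates may partly represent reversal of the procedure's effect. Wheel running and inactivity will be scored to identify general behavioral changes.

Step 6. Duration will be analyzed separately. For roughly exponential durations, the mean of N events has a relative standard error near 1/√N, so a few events will not be taken as evidence of unchanged duration.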